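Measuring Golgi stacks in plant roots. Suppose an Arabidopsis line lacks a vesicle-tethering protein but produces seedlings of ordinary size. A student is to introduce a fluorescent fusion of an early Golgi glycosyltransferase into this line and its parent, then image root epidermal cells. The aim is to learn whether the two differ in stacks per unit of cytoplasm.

Conventionally, each spot is scored as a stack, but a trafficking mutation can affect the label itself. Limited evidence from normally growing ecm9Δ budding yeast shows that the cis enzymes Anp1 and Mnn9 are difficult to tag and reduced in purified Golgi. Plants need their own check.

Introduce the candidate and a well-tolerated control fusion into both lines together. If the control also fails, troubleshoot transformation. If only the candidate fails, and only in the mutant, try another label. Compare total and punctate brightness, and accept a difference in stack number only when an early Golgi marker outside the glycosyltransferases supports it.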